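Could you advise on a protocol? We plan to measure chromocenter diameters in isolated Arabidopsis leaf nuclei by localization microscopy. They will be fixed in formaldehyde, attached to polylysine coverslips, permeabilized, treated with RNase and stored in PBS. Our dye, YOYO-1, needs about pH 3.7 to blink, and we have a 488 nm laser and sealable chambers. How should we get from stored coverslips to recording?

You will be measuring sizes in a very different solution from the one the specimen is kept in. Fixation doesn't guarantee that dimensions survive such a move, and the speed of the move can matter as well as its destination.

Here the move is from neutral to acid. Formaldehyde-fixed human nuclei put straight into water at pH 3.6 lose roughly 40% of their volume in ten minutes, although the lack of salt would suggest swelling. Nobody knows why, so for plant nuclei this is only a suspicion. If they behave similarly, your chromocenters could come out too small.

I would let the acid form slowly on the sample, which in human cells distorts much less and gives better localization data. Stain with about 12 nM YOYO-1 for 45–60 minutes and wash. Seal in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Allow three to five hours to approach pH 3.7, following the pH in a spare chamber, and record when fluorescence is down to about a fifth. Before trusting the diameters, take confocal stacks of the same nuclei before and after acidification, using a spectrally separate label. Their volumes should change little.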